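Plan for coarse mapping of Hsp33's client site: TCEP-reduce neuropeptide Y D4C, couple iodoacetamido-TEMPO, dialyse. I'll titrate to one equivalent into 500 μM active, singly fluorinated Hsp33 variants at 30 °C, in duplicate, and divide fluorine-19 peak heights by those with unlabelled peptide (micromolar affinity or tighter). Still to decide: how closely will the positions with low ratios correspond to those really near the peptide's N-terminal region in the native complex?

The nitroxide's unpaired electron speeds transverse relaxation of nearby fluorines with an inverse sixth-power dependence on distance. Peaks should lose much of their height within roughly 15 Å and be little affected beyond roughly 20–25 Å. Dividing by the unlabelled-peptide spectrum cancels broadening caused by binding itself, provided both samples contain similar amounts of complex.

Could TEMPO change the affinity enough to spoil that comparison? With both partners at 500 μM, a dissociation constant of 1 μM gives about 96% occupancy, and tenfold weaker binding still gives about 87%. That difference is too small to turn a distant site into a strong hit. Losing even a third of the complex would take about a hundredfold weakening. Such a change, or a move to a different binding surface, is unlikely from one small tag on the flexible N-terminal segment of a 36-residue peptide whose main hydrophobic surface lies in its C-terminal helix. The unlabelled peptide is an adequate reference here.

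Low ratios should therefore correspond well to positions near the bound peptide's N-terminal region, at the coarse resolution intended. The flexible linker blurs the location by roughly 5–10 Å, so the result is a neighbourhood around residue 4. I'll rank the variants by their ratios at one equivalent, map those that are low in both duplicates as nearby, and treat ratios close to one as distant from that part of the peptide.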